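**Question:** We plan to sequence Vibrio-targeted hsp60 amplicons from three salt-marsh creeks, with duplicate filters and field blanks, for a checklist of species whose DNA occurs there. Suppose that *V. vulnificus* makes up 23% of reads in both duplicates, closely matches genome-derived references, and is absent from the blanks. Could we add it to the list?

**Best answer:** You're amplifying a mixture, and unequal copying can distort proportions or hide members altogether. In gene-counting assays, for instance, one variant beneath a primer can make a real copy vanish from every repeat.

In hsp60 surveys, *V. vulnificus* and *V. cholerae* tend to come out high, possibly owing to primer affinity and a gene copy on each chromosome. Your 23% might represent about 10% of cells.

But that only misleads someone claiming an amount or an absence, and your checklist records presence. Favourable amplification still needs the species' DNA to start from, and the entry would be identical at either percentage. Run the survey as planned and, given that result, list *V. vulnificus* as detected.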